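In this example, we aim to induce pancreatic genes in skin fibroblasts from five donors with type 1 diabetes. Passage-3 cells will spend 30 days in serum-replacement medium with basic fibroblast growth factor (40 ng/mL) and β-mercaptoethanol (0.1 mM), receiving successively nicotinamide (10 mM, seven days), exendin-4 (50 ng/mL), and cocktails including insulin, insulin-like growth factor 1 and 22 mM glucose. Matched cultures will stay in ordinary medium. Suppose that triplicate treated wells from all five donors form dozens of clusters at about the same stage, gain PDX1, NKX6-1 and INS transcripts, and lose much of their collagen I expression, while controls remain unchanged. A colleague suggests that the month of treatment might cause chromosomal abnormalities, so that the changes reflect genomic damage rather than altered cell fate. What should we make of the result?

Let's imagine our interpretation proves wrong despite clean controls. Those controls never experienced the treatment, so they cannot reveal damage caused by it. Could such damage produce this result?

We would need abnormalities to arise or be selected in every well from five donors, produce dozens of clusters on the same schedule, and repeatedly activate the same pancreatic genes while lowering collagen I. Chromosomal damage is largely random, and rare variants need time to expand, so we would expect patchy, donor-specific outcomes. These are also early-passage cells, and the additives are not strong chromosome-breaking agents at these doses. Some abnormal cells may appear, but they are very unlikely to drive this pattern.

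We might instead go wrong by claiming too much. Collagen I can fall with serum withdrawal and clustering, and detectable INS transcripts may be far below islet levels. However, insulin in the medium cannot supply those transcripts, and clustering alone would not readily explain all three pancreatic genes.

We should read this as a reproducible, treatment-induced shift towards pancreatic gene expression, with genomic damage an unlikely explanation. Karyotyping would be appropriate before therapeutic use. To claim functional beta cells, we would also need PDX1 and NKX6-1 protein, glucose-responsive C-peptide release and persistence after treatment ends.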